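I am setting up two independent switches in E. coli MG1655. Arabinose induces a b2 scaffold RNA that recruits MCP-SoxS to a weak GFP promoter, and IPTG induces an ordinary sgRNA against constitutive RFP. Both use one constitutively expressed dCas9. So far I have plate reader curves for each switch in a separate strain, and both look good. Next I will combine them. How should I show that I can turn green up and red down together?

Before combining them, move the RFP spacer onto the b2 scaffold with its single 3′ MS2 hairpin. Your separate strains cannot reveal competition for dCas9. An ordinary sgRNA seems to win that competition, so IPTG could remove much of the green signal although its guide never touches GFP.

With identical scaffolds, location decides the outcome. Keep the GFP site about 81 bases upstream of the transcription start and the RFP site downstream of its promoter. SoxS recruited there does not prevent repression. Provide enough MCP-SoxS for two guides, and use moderate expression with little leak, because even matched guides can saturate dCas9.

Read both colours with no inducer, arabinose, IPTG and both. Repeat in a strain whose repressing guide has no binding site. There, adding IPTG should leave activated GFP where it was. If GFP drops, express less of that guide and verify that RFP is still adequately repressed in the real strain.

Do run this control, since some labs have made mixed scaffolds work and the affinity difference is only inferred.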